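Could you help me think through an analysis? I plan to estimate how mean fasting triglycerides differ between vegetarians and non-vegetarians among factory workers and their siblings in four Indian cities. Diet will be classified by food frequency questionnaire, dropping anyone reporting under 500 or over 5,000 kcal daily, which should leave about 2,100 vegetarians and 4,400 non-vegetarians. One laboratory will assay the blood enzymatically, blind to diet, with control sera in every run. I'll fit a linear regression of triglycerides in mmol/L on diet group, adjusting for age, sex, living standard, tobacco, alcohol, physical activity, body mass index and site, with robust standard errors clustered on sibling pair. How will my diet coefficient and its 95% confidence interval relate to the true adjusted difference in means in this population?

Your coefficient should be an essentially unbiased estimate of the true adjusted difference in means, and intervals constructed this way should contain that difference about 95% of the time. Expect the interval to extend roughly 0.05 mmol/L either side of the estimate.

The feature that deserves a moment's thought is that triglycerides are strongly right-skewed, so your residuals will not be normal. However, least squares does not need normal residuals to estimate a mean difference, and the interval needs only the coefficient's sampling distribution to be approximately normal. That could fail with a few dozen people per group, where one very high value can dominate. Here, even someone at 15 mmol/L would move the vegetarian mean by less than 0.01. You can therefore keep the original scale. Taking logarithms would estimate a ratio of geometric means, which answers a different question.

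For precision, a residual standard deviation of roughly 0.8 mmol/L with your group sizes gives a standard error of about 0.021. Sibling correlation and the association of diet with site and other covariates might raise it to 0.025 or 0.03. Your clustered robust errors accommodate both related participants and unequal variances, and thousands of clusters are ample for them to work well. A single blinded laboratory with control sera gives little reason to expect assay error to favour either group.

Report the result as the difference in mean fasting triglycerides between questionnaire-defined vegetarians and non-vegetarians in this population, at equal BMI and equal values of the other covariates.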